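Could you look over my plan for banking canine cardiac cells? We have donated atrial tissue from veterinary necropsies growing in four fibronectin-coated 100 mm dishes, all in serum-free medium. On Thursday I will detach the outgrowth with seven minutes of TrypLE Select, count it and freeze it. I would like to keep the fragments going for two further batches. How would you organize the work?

Recoat each dish immediately after every collection that you intend to follow with another. Once the enzyme is rinsed out, apply 5 mL of 10 µg/mL fibronectin in saline over the fragments and plastic. Leave it for 30 minutes at 37°C, then switch to medium.

Feeding alone risks your later batches. TrypLE appears to remove the coating, and without serum to replenish attachment proteins, new cells may clump or retreat into the tissue.

This is not established for dog tissue, so leave one matched dish without recoating and compare the next counts.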